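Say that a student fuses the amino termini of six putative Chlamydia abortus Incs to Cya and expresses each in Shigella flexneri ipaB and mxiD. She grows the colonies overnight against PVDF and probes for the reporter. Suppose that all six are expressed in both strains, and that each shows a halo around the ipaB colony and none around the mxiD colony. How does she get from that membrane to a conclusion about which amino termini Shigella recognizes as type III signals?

All six calls rest on a halo that is present in ipaB. The scoring rule follows from how such a halo forms.

1. A halo appears when the fusion leaves the bacteria and binds the surrounding membrane in detectable amounts. It therefore shows release.
2. The ipaB strain secretes constitutively through the type III apparatus, while the mxiD strain cannot. The mxiD colony thus shows what escapes without a working apparatus.
3. A halo in ipaB alone ties release to that apparatus, which is sufficient to call a signal.
4. The inference does not run backward. Most Inc fusions with no halo in either strain are secreted by ipaB in liquid, so such fusions need a broth test in both strains before being called negative.
5. That test serves to recover missed positives. Here the number eligible is six screened minus six with halos, which is zero.

The membrane answers her question as it stands. She should record all six amino termini as type III signals recognized by Shigella.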